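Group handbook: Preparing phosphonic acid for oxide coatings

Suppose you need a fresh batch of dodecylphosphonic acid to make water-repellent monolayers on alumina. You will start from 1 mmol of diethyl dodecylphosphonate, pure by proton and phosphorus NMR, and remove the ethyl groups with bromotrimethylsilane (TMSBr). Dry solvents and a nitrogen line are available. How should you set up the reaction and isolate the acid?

1. Treat the ester with TMSBr alone, adding 5 mmol dropwise to a solution in dry dichloromethane at 0 °C under nitrogen. Thiol silica and triethylamine belong in one-pot deprotections of N-Boc piperidinyl diethyl phosphonates, where the nitrogen is liable to be alkylated. A dodecyl chain has no amine or other vulnerable group, so they serve no purpose here.
2. Let the mixture warm to room temperature and stir overnight, or until cleavage is complete. The ethyl groups come off one after the other, and stopping early leaves monoester. Keep moisture out, because water consumes the reagent.
3. Evaporate into a cold trap in the fume hood. This removes the solvent, ethyl bromide and corrosive excess TMSBr.
4. Stir the residue in aqueous methanol for about an hour. The initial product is a silyl ester, which must be hydrolyzed to release the acid.
5. Concentrate and recrystallize from hexane, since greasy residues interfere with monolayer packing. Dry the crystals under vacuum and use them to make up the coating solution.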